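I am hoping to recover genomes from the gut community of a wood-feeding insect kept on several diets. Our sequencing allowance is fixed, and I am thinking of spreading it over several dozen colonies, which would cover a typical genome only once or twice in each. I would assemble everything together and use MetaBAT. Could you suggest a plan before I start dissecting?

Pencil in 10–20 colonies on contrasting diets, sequenced more deeply and mapped individually. In simulated communities, MetaBAT makes more mistakes as the same reads are scattered across more samples. MetaGen, a multinomial mixture using untransformed counts, makes fewer, as long as species respond differently.

Not every lab sees the same pattern, so simulate your allowance across 5–80 samples and compare both programs' adjusted Rand indices. Should MetaBAT stay accurate, keep your design. Should only MetaGen cope, use it for the full set. If both struggle with shallow libraries, dissect fewer colonies.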